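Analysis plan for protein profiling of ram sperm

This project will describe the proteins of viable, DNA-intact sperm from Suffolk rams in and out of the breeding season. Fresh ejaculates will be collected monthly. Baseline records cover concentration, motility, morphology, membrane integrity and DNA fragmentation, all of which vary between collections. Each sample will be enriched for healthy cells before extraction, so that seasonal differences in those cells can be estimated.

Enrichment will use three iodixanol layers, with semen loaded in the middle one. Collecting everything above a dense cushion could make seasonal changes in cell death look like changes in healthy sperm. In stallions, 40% supports dead and fragmented sperm as well as intact ones, and separation requires about 30% (1.163 g/ml). That evidence is narrow, and ram boundaries must be established first.

Pilot aliquots will be spun over single layers spanning 20–60%. The lowest concentration at which passage plateaus will become the cushion. Lighter layers will then be screened for both density limits of the healthy population, with priority given to the limit that excludes damaged cells.

The provisional gradient comprises 2 ml of semen in 30%, above 2 ml of 40% and beneath 2 ml of 20%. Following centrifugation at 1,000 × g for 20 minutes, the surface band will be removed and the 20%/30% interface, or its calibrated equivalent, retained.

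Every band will be compared with unprocessed semen for fragmentation, viability, motility and morphology. Extraction will proceed only if the retained fraction improves and damage accumulates in the lowest band.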